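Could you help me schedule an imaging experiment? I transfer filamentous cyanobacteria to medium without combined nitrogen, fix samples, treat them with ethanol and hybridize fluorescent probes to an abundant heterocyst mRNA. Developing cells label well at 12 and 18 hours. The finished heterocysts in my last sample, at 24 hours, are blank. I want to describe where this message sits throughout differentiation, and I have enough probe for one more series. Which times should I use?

Extend the series to about 48 hours. Heterocysts can stop labeling around the end of the first day and label again later, probably because the new envelope resists permeabilization and then becomes leakier. Stopping at the blank sample could cost you the mature stage.

1. Collect at 12, 18, 24 and 48 hours, with pilots near 32 and 40 hours because the onset of recovery is unknown.
2. After formaldehyde fixation, use 70% ethanol for one hour at room temperature, 3–5 hours at 4°C and another hour at room temperature.
3. Stage cells without looking at the probe image. Reduced pigment fluorescence plus a thick envelope identifies a mature heterocyst, so late positives need not be new proheterocysts.
4. Report the fraction labeled by stage and time, judged against unprobed cells of the same stage.
5. Before calling the gap a pause in expression, test access with a ribosomal RNA probe and measure the transcript independently.

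The timing rests on limited evidence, so map it in your strain. Late positives may represent only an aging subset.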